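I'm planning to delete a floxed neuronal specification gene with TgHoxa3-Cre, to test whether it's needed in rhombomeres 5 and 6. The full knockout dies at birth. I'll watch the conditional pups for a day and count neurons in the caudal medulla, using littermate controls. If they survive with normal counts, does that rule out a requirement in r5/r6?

Best answer: You're treating a deletion as complete throughout a region without having seen its extent. Cells that escape a manipulation keep working, which makes the target look less important than it is. Transfection offers a loose analogy: with several plasmids, many marker-positive cells don't express them all, for reasons unknown, and counting them as complete understates the effect per cell.

Here the escapers would be progenitors that retain your gene. They could supply the neurons that keep the pups alive, and you would dismiss a real requirement.

TgHoxa3-Cre does leave such a reserve, because it recombines r5 and rostral r6 but spares caudal r6. Repeat the deletion with MafB-Cre, which covers all of r6. Also cross both drivers and Egr2-Cre to one reporter, and compare their caudal limits against the Egr2-Cre r5 stripe at about E11.5. Neurons lost only with MafB-Cre would point to caudal r6, provided that they don't express Cre later. Until then, report caudal r6 as untested.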